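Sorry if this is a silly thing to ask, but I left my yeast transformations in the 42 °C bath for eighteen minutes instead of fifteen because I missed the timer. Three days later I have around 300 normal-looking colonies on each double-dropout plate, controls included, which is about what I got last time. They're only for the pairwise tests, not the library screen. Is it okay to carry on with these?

Yes, carry on with them. Eighteen minutes is well within the normal range for a lithium acetate transformation, and many protocols use 30 to 40 minutes at 42 °C. An excessive heat shock would show up as fewer colonies, and your counts match last time. The extra three minutes won't affect the interaction results.

Pick three or so well-separated, average-sized colonies per pair and test them on reporter medium alongside your controls as usual. Seal the double-dropout plates and keep them at 4 °C, where they will be good for repeats for a couple of weeks.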